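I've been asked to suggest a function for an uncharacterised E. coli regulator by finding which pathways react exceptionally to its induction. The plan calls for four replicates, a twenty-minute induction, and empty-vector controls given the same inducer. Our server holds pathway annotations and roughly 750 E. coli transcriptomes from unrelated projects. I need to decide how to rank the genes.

The obvious worry is the inducer's own effect, but the controls receive it too. What bothers me more is comparing genes that differ in how far they ordinarily move. If a background characteristic adds to a measurement, whatever has most of it looks special. An MRI index of water movement along brain vessels goes wrong this way, because nerve fibres crossing in the measured direction push it up.

My crossing fibres would be transcriptional plasticity. Raw fold changes will favour habitually variable pathways, so I could label this a stress regulator and overlook a tightly controlled biosynthetic target.

I'll regress plasticity out first. The archived transcriptomes will give each gene's standard deviation of log expression, corrected for its mean. Keeping genes at adjusted P < 0.05, I'll fit absolute log fold change against that on log-log axes (LOESS, span 0.5), each direction separately, and build directional scores from the residuals. Once their size no longer tracks plasticity, I'll run enrichment both ways and flag newly gained pathways for bench confirmation.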